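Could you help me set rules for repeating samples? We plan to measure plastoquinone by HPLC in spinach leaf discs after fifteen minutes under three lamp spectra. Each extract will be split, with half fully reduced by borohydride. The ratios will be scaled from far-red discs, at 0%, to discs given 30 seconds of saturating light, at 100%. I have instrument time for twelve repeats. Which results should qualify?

Uneven extraction is the usual fear with leaves, but overall recovery cancels when both halves come from one extract. What affects your rules more is that the top of the scale is set much faster than the samples are treated. When part of a stock responds at once and the rest joins in slowly, a quick calibration misses the latecomers, and sound samples can land beyond it.

Leaves keep spare plastoquinone in lipid droplets. If some becomes reduced over fifteen minutes, a rule rejecting anything above 100% would spend your repeats on good discs and drag the means down.

Chlamydomonas does overshoot. Five minutes of moderate light can reduce about two-thirds of its plastoquinone, against half for brief saturation, even when the inhibitor DBMIB confirms that reference. Exchange with stores is probably responsible. Spinach may differ, so spend nine of your twelve slots on triplicates at 0.5, 5 and 15 minutes under your most reducing lamp. See whether they pass the reference, and whether total plastoquinone per disc changes.

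Repeat other samples only for identifiable faults, such as poor peak separation. Report the reduced fraction of total plastoquinone first, with both references, and follow it with the scaled value as an uncapped index.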